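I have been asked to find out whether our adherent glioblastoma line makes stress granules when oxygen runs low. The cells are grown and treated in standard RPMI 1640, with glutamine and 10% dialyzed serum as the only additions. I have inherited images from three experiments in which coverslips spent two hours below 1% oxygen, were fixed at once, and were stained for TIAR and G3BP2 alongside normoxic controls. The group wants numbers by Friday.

Before counting, I should ask whether anything in the dish could have hidden a response. Sodium pyruvate can stop granules from forming during acute hypoxia, and it comes already mixed into Neurobasal, DMEM/F12 and many versions of DMEM. Had these cells been exposed in one of those, I would distrust a low count and want a repeat, with a change to pyruvate-free medium an hour beforehand.

Standard RPMI 1640 has no pyruvate, however, and neither the glutamine nor the dialyzed serum supplies a meaningful amount. There is nothing to wash out, so I can score the images as they are.

I will take about ten fields and at least 100 cells per condition from each experiment, accepting a cytoplasmic focus only when it carries both markers. Friday's figure will show the percentage of positive cells and the number of granules per positive cell, with the normoxic values beside them. Whether the counts are high or low, I will report them as this line's response to two hours of hypoxia in this medium.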